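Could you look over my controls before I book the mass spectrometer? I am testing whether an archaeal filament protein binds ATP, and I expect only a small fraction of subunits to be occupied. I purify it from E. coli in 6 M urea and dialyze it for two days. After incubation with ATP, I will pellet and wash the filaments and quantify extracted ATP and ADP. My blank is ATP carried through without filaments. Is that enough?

Add filaments from the same batch that never receive ATP, together with a buffer-only tube. A protein can keep ATP and ADP from its expression host through both urea and lengthy dialysis. Your present blank contains no protein, so you would score that cargo as new binding or as hydrolysis product.

Incubate, pellet, and wash all four conditions alike, in replicate. Measure the protein recovered, then extract with 80% methanol containing labeled internal standards. Run solvent ahead of the no-ATP extracts to rule out instrument carryover.

Work in moles, treating ATP and ADP separately. Subtract the ATP blank from the treated filaments and the buffer blank from the untreated filaments, then divide each by its own recovered monomer. These are your total and baseline occupancies. Report both, and accept their difference as added binding only if it exceeds replicate uncertainty. Washing losses make the occupancies minimum values.

Evidence for such retention is sparse and points to traces, but traces could rival the low occupancy you expect. Check every preparation.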